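Dear colleague,

An enzymologist naturally assumes that giving an iron-dependent enzyme more iron just helps it work. Yet when its product contains an oxygen–oxygen bridge, the supplement can yield a rearranged compound instead, probably because unbound iron attacks the bridge. A step trusted with one job performs another, and the wrong structure enters the notebook.

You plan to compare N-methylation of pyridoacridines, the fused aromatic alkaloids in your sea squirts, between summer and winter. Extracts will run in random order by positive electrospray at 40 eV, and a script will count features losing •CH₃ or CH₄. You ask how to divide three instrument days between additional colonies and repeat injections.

You are similarly trusting collisions just to detach existing groups, when they may also rework rings. Pyrroloiminoquinones, another family of fused marine alkaloids, can give both losses without possessing a methyl, apparently by core rearrangement. For your compounds this is only a suspicion, but if it holds, every replicate will repeat the overcount, and a seasonal change in skeletons could pass for a change in methylation. The enzymologist can omit the iron, whereas you need fragments, so you must change how you read them.

Give the first morning to matched methyl-free and N-methyl standards. Either loss from a methyl-free one would disqualify your script's rule. Meanwhile, treat neither loss as proof: count putative N-methyl compounds only where precursor and class-specific fragments both gain 14.0157 Da, or reference spectra agree. Once that rule separates your standards, spend the remaining time on independent colonies.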